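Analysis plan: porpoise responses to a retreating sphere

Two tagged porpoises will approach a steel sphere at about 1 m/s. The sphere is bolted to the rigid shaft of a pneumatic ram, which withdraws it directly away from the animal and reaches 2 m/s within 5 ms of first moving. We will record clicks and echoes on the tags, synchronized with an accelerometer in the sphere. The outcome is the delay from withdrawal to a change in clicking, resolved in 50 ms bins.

Time zero will be accelerometer onset. That choice runs early when a slack line must tighten and rotate a target before its echo changes, in which case zero belongs at the range reversal in the echogram. Our bolted sphere has no slack to take up and cannot swivel. It outruns the porpoise within 5 ms, so onset and reversal coincide to well within one bin. We will therefore align trials on the first acceleration transient and report the first subsequent bin in which the proportion of lengthening click intervals exceeds chance.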